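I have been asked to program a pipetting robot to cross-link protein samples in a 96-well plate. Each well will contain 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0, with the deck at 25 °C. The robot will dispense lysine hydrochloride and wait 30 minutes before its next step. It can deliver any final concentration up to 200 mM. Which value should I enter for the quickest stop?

The maximum is tempting, but every extra microliter also delivers salt, which slows color formation. In the protein-free version of this mixture, color develops fastest around 50 mM, and 200 mM is slower than 20 mM. That ranking concerns color, so it doesn't prove that the top setting leaves more free aldehyde. Still, I can't justify that setting as faster. Even 50 mM leaves about a quarter of the glutaraldehyde after 30 minutes, judging by solution color. I'll load a pH 7.0 stock, enter 50 mM, and log the wait as further cross-linking time.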